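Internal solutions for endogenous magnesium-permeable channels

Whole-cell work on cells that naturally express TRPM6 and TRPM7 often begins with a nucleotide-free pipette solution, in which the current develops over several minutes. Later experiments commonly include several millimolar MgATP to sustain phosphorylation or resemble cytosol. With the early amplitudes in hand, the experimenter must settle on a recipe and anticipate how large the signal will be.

Choose MgATP from the native dose-response curve, on which the fraction of current remaining is 1 / (1 + ([MgATP]/3.2 mM)^1.8). About 70% survives at 2 mM, but only 30% at 5 mM. Assuming the insensitivity reported for overexpressed heteromers can therefore inflate predictions threefold. Endogenous TRPM6 merely doubles the IC50, from roughly 1.5 to 3.2 mM, and matching free Mg2+ does not prevent the loss. These values describe mouse trophoblast stem cells, so test them in your own preparation by interleaving nucleotide-free and MgATP recordings.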